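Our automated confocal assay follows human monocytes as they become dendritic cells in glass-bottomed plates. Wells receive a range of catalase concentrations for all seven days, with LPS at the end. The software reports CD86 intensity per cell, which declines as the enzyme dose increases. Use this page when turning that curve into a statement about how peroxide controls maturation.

Do not treat catalase dose as a scale of intracellular oxidant depletion. Over days, the cells apparently increase production, and their oxidant signal can climb by half or more.

1. Assay supernatant at each dose with Amplex UltraRed and peroxidase. This establishes whether the enzyme worked, which cell brightness cannot tell you.
2. Image CellROX in those wells at fixed settings, because the interior may move in the opposite direction. Subtract each condition's unstained background from its median cell intensity, then divide treated by untreated within each donor.
3. Repeat the series, including zero catalase, with vehicle, MitoQ or DPI to suppress cellular oxidants. Titrate from 20 nM MitoQ and 10 µM DPI for dimmer but viable cells. This step matters most because brightness alone does not establish cause.
4. Compare the CD86 curves. Recovery in catalase wells implicates increased intracellular oxidants, whereas mimicry or further decline suggests oxidant loss.
5. Report an "oxidant signal", since these reagents establish neither species nor source. Evidence for the rise is sparse, so verify it at each dose.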